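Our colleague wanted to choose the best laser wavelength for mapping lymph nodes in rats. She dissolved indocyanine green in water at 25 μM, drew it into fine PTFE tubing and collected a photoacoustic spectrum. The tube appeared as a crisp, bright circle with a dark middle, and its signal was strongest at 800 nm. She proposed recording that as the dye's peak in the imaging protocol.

The dark middle matters, because evenly dissolved dye should fill the bore. Aqueous indocyanine green sticks to PTFE and seems to aggregate, moving its peak roughly 20 nm redward and evening out its two bands. Her curve may therefore describe a wall coating. She should rescan beside identical tubes of copper and nickel sulfate, multiply each spectrum by copper's cuvette absorbance divided by copper's signal, and compare with the cuvette curves. If the sulfates look filled and nickel agrees while the dye stays shifted, the container is implicated, and this curve should not set her wavelength.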